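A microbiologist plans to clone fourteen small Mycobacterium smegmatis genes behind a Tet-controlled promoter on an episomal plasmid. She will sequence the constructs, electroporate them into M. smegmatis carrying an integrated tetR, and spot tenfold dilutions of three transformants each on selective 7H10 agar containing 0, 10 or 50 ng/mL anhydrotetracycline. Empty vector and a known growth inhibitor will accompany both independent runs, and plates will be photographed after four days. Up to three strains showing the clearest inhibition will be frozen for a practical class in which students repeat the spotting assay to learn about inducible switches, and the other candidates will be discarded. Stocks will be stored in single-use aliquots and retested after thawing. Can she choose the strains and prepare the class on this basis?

The class will repeat the very assay used to choose the strains, so the screen needs only to find a visible, reproducible response to inducer. A gene that inhibits growth merely by burdening the cell with protein demonstrates a switch as well as a true toxin does.

Anhydrotetracycline retains some antibacterial activity, but 50 ng/mL should be well tolerated by M. smegmatis, and the empty vector would reveal any direct inhibition. It also decays in light and during incubation, which could let weakly inhibited spots catch up by day four. That would mostly lose candidates she does not want, while the known inhibitor would flag an inactive batch. The selective antibiotic and the malachite green in 7H10 add stresses of their own, so an induced protein might inhibit growth partly by sensitizing cells to them. This would complicate a claim about gene function, but students using the same agar should see the same result.

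The episomal plasmid supplies extra operator copies along with each gene, which could stretch the supply of TetR and allow leaky expression. Badly leaky constructs would yield few transformants or poor growth without inducer, making them unlikely choices. Milder leakage could favour mutants that have lost the response, and this is probably the most realistic threat to the class. However, three transformants and two runs should expose marked instability, single-use aliquots avoid repeated passage, and the retest after thawing checks the material students will actually receive. A few escape colonies in the densest spots would hardly obscure a difference spanning several dilutions.

She can go ahead as planned, choosing up to three strains that grow well without inducer and are clearly inhibited with it. There is no guarantee that fourteen genes will yield three, but one is enough to teach the lesson.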